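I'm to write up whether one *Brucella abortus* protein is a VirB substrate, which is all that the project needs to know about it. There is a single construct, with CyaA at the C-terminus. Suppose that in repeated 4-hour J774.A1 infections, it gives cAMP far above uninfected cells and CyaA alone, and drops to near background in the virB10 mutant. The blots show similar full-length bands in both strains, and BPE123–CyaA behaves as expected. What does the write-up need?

These readings arise when CyaA reaches the host cytosol, meets calmodulin and makes cAMP. Bacteria lack calmodulin, so a rise over CyaA alone points to the attached protein having carried the reporter into the cell. The fall in virB10, with the fusion still expressed, ties that delivery to the secretion system.

I would need the opposite fusion if this one had failed to give a secretion-dependent signal. A real Brucella effector can read poorly with CyaA at one end, so a lone negative stays inconclusive even with a good blot, and an untested candidate should be tagged at each end.

Here, though, the construct already gives a signal above background that clearly falls in the mutant. That is the evidence the question calls for. An N-terminal fusion could read higher, lower or not at all without undoing it, so I have no further cloning to do.

I'll show the wild-type and mutant values with the controls and blots, state the construct and time point, and conclude that the results support this protein being a VirB substrate.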